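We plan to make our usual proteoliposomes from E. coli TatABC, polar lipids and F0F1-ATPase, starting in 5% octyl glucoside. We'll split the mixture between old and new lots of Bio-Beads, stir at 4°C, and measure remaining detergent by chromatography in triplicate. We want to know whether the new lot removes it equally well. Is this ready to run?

You are rebuilding a machine from a few parts, which can hide any activity that relies on an omitted helper. Some antibody fragments, similarly, bind their receptor on cells only when a drug is there as well. Your mixture lacks sufficient MPIase, a glycolipid that Tat needs, so these vesicles will transport essentially nothing.

That would mislead you only if your conclusion rested on transport. You are measuring the detergent chemically, and both lots receive the same mixture, so an idle translocase cannot change which removes more. Run it as written, without MPIase. Match the bead mass, sample volume and stirring time, and compare the residual octyl glucoside.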